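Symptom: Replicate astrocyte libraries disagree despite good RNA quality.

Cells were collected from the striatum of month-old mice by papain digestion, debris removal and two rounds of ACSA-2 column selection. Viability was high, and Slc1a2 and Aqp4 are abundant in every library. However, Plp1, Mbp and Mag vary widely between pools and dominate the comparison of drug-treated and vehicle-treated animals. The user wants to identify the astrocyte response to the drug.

The likely cause is co-selected O4-positive oligodendroglia, which can form a third of the eluate. They probably bind ACSA-2 beads, so more columns are unlikely to help.

In new preparations, follow Fc blocking with anti-O4 beads for 15 minutes at 2–8°C. Pass the washed cells through a magnetic column, **keep the flow-through and washes**, and only then label with ACSA-2 beads. Purity may rise from about 60% to about 85%. Those estimates are provisional, so stain each group's eluate for ACSA-2 and O4, and still treat myelin hits as possible carry-over.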